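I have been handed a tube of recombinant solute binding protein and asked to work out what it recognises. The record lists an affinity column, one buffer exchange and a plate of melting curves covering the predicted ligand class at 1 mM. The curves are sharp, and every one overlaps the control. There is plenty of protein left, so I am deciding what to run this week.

These proteins can come through purification still holding a metabolite from the host, so I cannot cross anything off yet. I am tempted to argue from equilibrium that 1 mM ligand would raise the melting point regardless. In practice, the right compound can do nothing before exhaustive dialysis and add roughly 10 °C afterwards.

I will put the protein through four consecutive, well-stirred dialyses and rerun the identical plate. If it stays flat, I will refold from 6 M guanidine hydrochloride and try that plate again. New compound classes can wait until then.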